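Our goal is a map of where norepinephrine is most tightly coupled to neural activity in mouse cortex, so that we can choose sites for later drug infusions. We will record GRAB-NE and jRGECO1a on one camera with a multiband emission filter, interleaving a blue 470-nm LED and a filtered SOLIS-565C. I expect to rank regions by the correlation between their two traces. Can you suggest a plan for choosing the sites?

The standard route is to take the red frames as pure and correlate the traces, but light shared between channels also produces correlation. Your 565-nm source has an additional peak near 425 nm that can pass its filter. It might put GRAB-NE fluorescence into the red frames, though a meaningful effect has yet to be demonstrated.

Fit a 450-nm excitation longpass as an easy precaution. Under both LEDs, record a GRAB-NE-only animal and a matched blank animal. Scale their 565-nm difference to each region's experimental green brightness. Accept the red frames if this is negligible beside jRGECO1a. If it isn't, compare with the longpass in and out before ranking anything. A decrease beyond transmission loss indicates violet leakage, and otherwise you should suspect direct excitation or the blank.

Next, expect several percent of the red fluorescence to appear in green frames. Measure C = F470/F565 on purified mApple after subtracting buffer. Where contamination is appreciable, compute F470 − C × F565 before ΔF/F, rechecking C if the cross-correlation dips negative at zero lag. Then rank the regions and select the most strongly coupled for infusion.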